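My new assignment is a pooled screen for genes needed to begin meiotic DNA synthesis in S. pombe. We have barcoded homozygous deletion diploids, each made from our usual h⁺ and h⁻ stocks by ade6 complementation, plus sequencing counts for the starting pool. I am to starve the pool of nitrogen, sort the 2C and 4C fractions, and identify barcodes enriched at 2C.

What else could put a barcode in my 2C tube? These diploids include cells expressing a single mating type, probably because mat1 still switches, and those should stall regardless of their deletion. Mated cells would contaminate the higher fraction. Deeper sequencing fixes neither problem.

I'll reconstruct each diploid from mat1-P and mat1-M parents carrying its deletion and H1Δ17, which stops switching. Linking natMX to P and hphMX to M lets me demand both alleles by double selection. I'll pool fresh colonies and verify map3 and mam1 reporter coexpression after starvation, before sorting.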